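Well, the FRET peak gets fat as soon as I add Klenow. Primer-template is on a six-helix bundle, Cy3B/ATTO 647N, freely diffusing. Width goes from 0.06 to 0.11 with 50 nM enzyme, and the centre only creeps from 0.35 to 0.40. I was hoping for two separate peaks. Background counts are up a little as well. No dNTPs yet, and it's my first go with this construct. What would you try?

My best bet is that you're seeing real binding, with free and bound DNA too close in FRET to resolve. Klenow can also sit in either its polymerase or exonuclease mode, which broadens things further. I'd titrate from 0 to about 500 nM first. If the width rises and then falls as the centre levels off, you were looking at partial occupancy.

These are the causes I'd consider, in order:

1. The free and bound states overlap. Saturate with enzyme, then try about 100 µM of the correct next dNTP with a dideoxy-terminated primer to stabilise one complex. If the full shift is below about 0.15, move a dye, because you won't get two clean peaks.

2. The enzyme is chewing the primer. Ordinary Klenow retains its proofreading exonuclease, which is active in magnesium without dNTPs. Compare the first and last ten minutes of your recording, and switch to exo-minus if you aren't already using it.

3. Background is broadening the peak. Measure enzyme alone and a matched storage buffer blank, recalculate background for each file, and reanalyse using bursts above 100 photons. If the width returns to that of DNA alone at the same threshold, you're mostly seeing noise. Spin the stock or try a cleaner one.

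4. The protein is touching a dye or sticking to the bundle. Look for changes in brightness, anisotropy or burst duration, and in stoichiometry if you have alternating excitation. Move an affected dye a few bases clear of the footprint. For sticking, add 50 to 100 mM NaCl. Staple ends next to unpaired scaffold also look like primers and can soak up enzyme.

Do the time split and photon threshold checks today, since they need no new sample. If it's still ambiguous, run the same labelled primer-template without the bundle, with and without Klenow. Protein and origami together may add a FRET population that your enzyme-free sample can't reveal. A clean shift without the bundle implicates the origami, while the same broad peak means the substrate or dye positions need attention.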